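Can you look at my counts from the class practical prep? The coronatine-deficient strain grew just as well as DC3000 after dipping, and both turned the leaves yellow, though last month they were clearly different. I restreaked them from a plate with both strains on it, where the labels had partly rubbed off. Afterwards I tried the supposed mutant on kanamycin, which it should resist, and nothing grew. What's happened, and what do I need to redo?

Most likely you restreaked DC3000 twice. Equal growth, yellowing and kanamycin sensitivity all fit, and the rubbed labels explain how. I can't see the counts themselves, but I wouldn't use them as a strain comparison. A mixed culture is unlikely, since any mutant in it should have grown on kanamycin.

Here is what I'd redo:

1. Discard the ambiguous plate and its subcultures, and streak both strains from frozen stocks onto separate plates. If you have no stock, request the mutant again.
2. Patch both, plus the suspect if you're curious, on King's B with rifampicin, with and without kanamycin (usually 50 and 25 to 50 µg/ml respectively). After two days at 28°C, only the true mutant should grow on kanamycin. If even that fails, check the plates and the strain's recorded marker.
3. Repeat the dip with verified colonies, using last month's conditions and plating both inocula to confirm that they match. By day 3 or 4, the mutant should give lower counts and little yellowing.

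Last month's results should still stand. If there's no time for another infection before class, the kanamycin check is the essential step, and you can keep those earlier counts as backup data. Freeze labelled glycerol stocks of the verified strains so that each practical starts from a fresh streak.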